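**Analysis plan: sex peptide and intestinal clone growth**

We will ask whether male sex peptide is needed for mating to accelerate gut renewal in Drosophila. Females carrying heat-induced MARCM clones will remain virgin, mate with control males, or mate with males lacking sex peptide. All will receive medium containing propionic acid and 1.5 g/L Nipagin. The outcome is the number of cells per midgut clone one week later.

**Baseline validation.** Comparing clone sizes directly assumes that virgins are at rest. However, their medium can acquire a microbial film, probably through lack of larval churning. The resulting stress enlarges clones and could conceal the response to either type of male.

We will therefore pilot virgins under the study conditions and examine their medium daily. Any film will trigger an increase to about 3 g/L Nipagin in all three arms, with solvent equalised. Because only practical experience supports this dose, we will verify film suppression, survival and fecundity. All arms will be transferred at least every second day, with surfaces recorded each time.

**Estimation.** Filmed vials will be excluded and tallied by arm. Each remaining vial will contribute one mean clone size. We will report absolute sizes, ratios to virgins and accompanying phospho-histone H3 counts.

**Interpretation.** Similarly large clones across arms will prompt a repeat under both original and film-suppressing husbandry. We will declare no appreciable effect only if virgins have clean food and low renewal, and the confidence interval excludes a meaningful difference.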